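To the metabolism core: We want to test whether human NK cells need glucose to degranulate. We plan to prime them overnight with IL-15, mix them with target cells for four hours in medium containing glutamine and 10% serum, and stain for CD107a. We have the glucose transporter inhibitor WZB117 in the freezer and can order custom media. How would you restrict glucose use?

Reply: If you use the inhibitor, your conclusion will rest on its doing only one thing. When a compound also hampers a neighbouring process that supports the same response, its nominal target looks too important. Sleep researchers meet this with ivermectin, which silences neurons carrying an engineered channel but at high doses reduces sleep even in mice without a functional one.

For you, the neighbour is respiration. If it falls and degranulation follows, you could report a glucose requirement that isn't there. In activated human CD4+ T cells, WZB117 can reduce oxygen use from 1 µM, probably off-target, while complete glycolytic block takes about 100 µM. Findings vary among labs, and for NK cells this is only a suspicion.

Send us cells from several donors to check. We'll inject vehicle or 1 to 100 µM in glucose-free medium with glutamine and record respiration for 25 minutes. We'll then add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic. A usable dose must strongly inhibit glycolysis, spare respiration and viability, and still do so after four hours in your medium. As none may pass, order glucose-free medium and dialysed serum for withdrawal and add-back.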